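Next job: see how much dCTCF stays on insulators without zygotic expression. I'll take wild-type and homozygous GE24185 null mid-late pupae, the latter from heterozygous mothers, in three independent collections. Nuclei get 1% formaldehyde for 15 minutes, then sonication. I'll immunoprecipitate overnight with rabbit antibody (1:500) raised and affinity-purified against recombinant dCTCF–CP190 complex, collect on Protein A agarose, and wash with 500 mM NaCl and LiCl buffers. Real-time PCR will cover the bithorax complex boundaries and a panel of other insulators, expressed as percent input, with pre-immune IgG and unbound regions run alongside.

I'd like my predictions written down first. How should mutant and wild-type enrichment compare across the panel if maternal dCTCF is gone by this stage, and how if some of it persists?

Your predictions depend on what the antibody recognises. It was raised against a dCTCF–CP190 complex and purified against that same complex, so you should expect it to contain antibodies to both proteins. The mutants still make CP190, which reaches many insulators through other partners, including Su(Hw) and BEAF-32. Crosslinked CP190 will therefore pull down insulator DNA without any dCTCF, and high-salt washes won't remove that specific binding. Pre-immune IgG and unbound regions will both look clean.

The CP190 reactivity would have to be negligible for you to ignore this, and that is unlikely for a large protein present in both the immunogen and the purification step. The signal it produces could easily match or exceed that from the little maternal dCTCF likely to survive growth and turnover until mid-late pupal stages.

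If maternal dCTCF is gone, expect an uneven pattern. Enrichment should fall towards background where CP190 recruitment depends wholly on dCTCF, remain partial where other proteins also recruit it, and stay near wild type at dCTCF-independent CP190 sites. Bithorax boundaries may well differ among themselves. If some maternal dCTCF persists, expect much the same pattern with somewhat more signal at dCTCF sites, probably the strongest ones. Both cases predict residual, site-selective enrichment, so this experiment cannot reliably distinguish them, and the mutant-to-wild-type ratio won't measure dCTCF retention.

Before collecting, switch to an antibody against dCTCF alone, or deplete yours against CP190 and verify its specificity. Include a CP190-bound, dCTCF-free site as a negative control, and ideally run a separate CP190 ChIP. With a specific antibody, complete loss predicts background across the panel, while persistence predicts reduced but above-background enrichment at some dCTCF sites.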